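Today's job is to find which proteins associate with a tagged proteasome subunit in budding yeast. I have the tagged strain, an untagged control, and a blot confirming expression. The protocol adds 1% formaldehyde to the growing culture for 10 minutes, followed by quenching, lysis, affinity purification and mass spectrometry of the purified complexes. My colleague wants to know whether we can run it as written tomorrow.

That concentration would worry me if it were going onto protein that had already been purified. In that setting it can cause aggregation and disrupt assemblies within 10 minutes, and I would choose 1-10 mM BS³ for no more than an hour, or failing that, 0.1% formaldehyde for up to 20 minutes.

Here, though, the fixative goes into the culture. The proteasomes meet it inside intact cells, where crowding probably restrains them, and it has been quenched before purification begins. The dose limits for isolated proteins do not apply. Cutting the concentration tenfold could simply lose the weak partners we hope to catch.

So I will tell my colleague to go ahead. I will fix both strains with 1% formaldehyde for 10 minutes, quench as written, wash the cells, and carry replicate cultures through lysis and purification side by side. After confirming recovery of the tagged subunit by blot, I will submit the samples and rank candidate partners by their enrichment over the untagged strain.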